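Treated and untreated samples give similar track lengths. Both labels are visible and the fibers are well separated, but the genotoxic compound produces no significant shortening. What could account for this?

Most likely the forks met too few lesions during the labelling window. Many genotoxins need time for uptake or metabolic activation, so a 20 minute exposure can miss the effect. Try 20 minutes of CldU followed by 60 minutes of IdU with drug at one, three and ten times your dose. Also try a two to four hour pretreatment, comparing absolute lengths because both labels will be affected.

If your compound needs activation, as illudin S does, slowing may develop hours after washout. The lag varies, so give CldU, treat for an hour, wash, and try waiting zero, one and three hours before an equal IdU pulse. Measure the colours separately, since they needn't touch. Include matched vehicle controls and a tolerance-deficient line, as wild-type tracks may stay normal.

Next, suspect inactive compound. Make it fresh, and check whether it needs enzymes your cells lack, in which case use S9 or the reactive metabolite.

The result may also be real. Forks can reprime past lesions at nearly normal speed, leaving gaps that show up as shortening after S1 nuclease treatment (20 U/mL for 30 minutes at 37 °C on permeabilised cells). Alternatively, some forks stop completely and drop out of your two-colour measurements, so count tracks carrying only the first label on your existing slides.

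The quickest way to separate these is one repeat with 0.5 mM hydroxyurea during the second pulse as a positive control, and sister dishes for phospho-CHK1 and γH2AX. If hydroxyurea doesn't shorten tracks, check labelling and scoring. If it does but your compound gives no damage signal, fix dose, timing or stock. A damage signal at the time of labelling with normal tracks makes S1 the next experiment, with EdU cytometry to catch reduced origin firing.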